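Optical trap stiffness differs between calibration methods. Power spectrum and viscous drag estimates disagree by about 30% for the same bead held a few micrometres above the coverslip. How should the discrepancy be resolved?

The likeliest cause is uncorrected drag from the coverslip. Faxén's correction for lateral motion is about 10% when the bead centre is six radii above the glass, and nearly 40% at two radii. Find the surface, allow for focal shift (roughly 0.8 times the stage travel with an oil objective), and recalculate both estimates with the same corrected drag. Both stiffnesses scale with that coefficient, though, so if you already use the same value at the same height, wall drag, viscosity and bead radius cannot explain the gap.

In that case, suspect the detector calibration. The drag method needs displacement in nanometres, whereas the corner frequency does not, and a conversion from a stuck bead is often wrong at trapping height. Compare it with the conversion from the spectrum's diffusion amplitude, or track the dragged bead on a calibrated camera.

Next, check whether dragging pushes the bead beyond the linear range of the trap or detector. Use five or so speeds in both directions, keep displacements below about 100 nm for a 1 µm bead, and fit only the constant-velocity plateaus against measured stage speed. Curvature means you should slow down.

Finally, inspect the spectral fit. Exclude low-frequency drift and noise peaks, sample at least twenty times faster than the corner frequency, and account for aliasing and detector filtering.

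The quickest discriminator is to repeat both methods on one bead at about 3, 5 and 10 µm. A gap that shrinks with height suggests a surface effect, while a constant ratio suggests a scale error. Compare the ratios, since aberration can weaken the trap with depth. Agreement within about 10% is reasonable.

If the gap persists, oscillate a piezo stage at around 30 Hz and 150 nm amplitude while recording the spectrum. This gives detector sensitivity, drag and stiffness together at your working height, and is the value I would report.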